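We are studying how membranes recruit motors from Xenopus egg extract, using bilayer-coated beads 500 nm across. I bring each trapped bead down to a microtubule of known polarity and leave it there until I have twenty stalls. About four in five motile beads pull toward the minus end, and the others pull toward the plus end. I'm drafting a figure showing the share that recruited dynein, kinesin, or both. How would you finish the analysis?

A figure showing 80% "dynein only" could misclassify most of your beads. Twenty stalls in one position repeatedly test the few motors facing the microtubule, while kinesin could be present elsewhere.

Collect new recordings with several placements per bead. Allow about 45 seconds for activity and score a few stalls. Move the bead up from the surface, release it briefly from the trap to rotate freely in view, and recapture it for another test on that microtubule. Clear stalls in opposite directions mean it recruited both.

Your starting estimate of the plus-ward probability is p = 0.2. If every bead has both motors, 2p(1−p), about a third, should change direction on the second placement. Distinct populations would never change. The risk of missing a motor is pⁿ + (1−p)ⁿ, so you need n = 14 active placements to bring it under 5%.

This assumes similar beads and independent placements, and the supporting evidence is limited to simple membranes with brain motors. Measure reversals in your extract at one bead diameter, and label the existing data "direction observed."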